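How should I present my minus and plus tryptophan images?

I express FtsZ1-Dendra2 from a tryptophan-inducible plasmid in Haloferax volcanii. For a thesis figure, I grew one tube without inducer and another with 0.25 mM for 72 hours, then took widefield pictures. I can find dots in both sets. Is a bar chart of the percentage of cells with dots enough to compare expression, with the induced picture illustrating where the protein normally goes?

Both parts of that figure could mislead. Expression leaks during stationary phase, so your bars may be equally tall while the cells differ greatly. Without inducer, expect several little dots per cell that go away after about 12 hours of renewed growth. With continuous induction, even at 0.25 mM, expect one large dot, around tenfold brighter, that often survives regrowth. It is probably an aggregate, which makes it a poor illustration of normal localization.

What your figure most needs is brightness and a time course.

Start from a tryptophan-free preculture. Your strain needs trpA, either chromosomal or on the plasmid, since the tryptophan you would otherwise feed it switches the promoter on. Dilute into fresh medium and split the culture, keeping one tube uninduced and titrating the others between 0 and 0.25 mM straight away. The uninduced tube gives a low baseline after 12 to 18 hours.

Take pictures at 0, 6, 12 and 18 hours. Uninduced dots should give way to midcell rings at around 6 hours, and faint rings may remain at the end. If induced cells keep their solitary bright dots, use less tryptophan or induce more briefly.

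Use one set of camera and illumination settings that accommodates at least a tenfold difference without clipping. Show the samples on a shared scale, then add a clearly labelled, rescaled uninduced panel. Try a maximum one tenth as far above background and adjust it to your data.

Keep your percentages, tallying rings separately, but add dots per cell, dot size and dot intensity. Also plot cellular intensity (mean pixel value minus background) logarithmically, with plasmid-free cells for reference.

Treat tenfold as a first guess to check against your measurements, since it comes from a single fusion in unmatched plasmid backbones. Write "probable aggregates" in the legend, because brightness and persistence are only indirect evidence.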